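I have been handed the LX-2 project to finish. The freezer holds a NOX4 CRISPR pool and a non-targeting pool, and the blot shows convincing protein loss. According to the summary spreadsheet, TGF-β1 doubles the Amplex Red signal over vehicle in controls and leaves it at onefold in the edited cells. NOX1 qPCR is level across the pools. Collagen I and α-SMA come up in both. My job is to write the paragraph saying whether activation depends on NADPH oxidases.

Onefold of what? Each pool was divided by its own vehicle, so I cannot tell whether the knockout makes very little peroxide or makes plenty all the time. Losing NOX4 can remove the induced rise yet leave a higher baseline supplied by NOX1.

My priority is therefore the unnormalised output. I will treat both pools with vehicle or 2 ng/mL TGF-β1 for 24 hours, run Amplex Red with standards, and calculate H₂O₂ / (mg protein × assay hours). If both knockout rates are low, depletion worked and oxidase independence is worth considering. If both are high, I need to find the source.

The level NOX1 qPCR does not reassure me, because its activity depends on partners, and shared p22phox can rise while NOX1 stays put. I will profile CYBA, which encodes p22phox, along with NOXO1, NOXA1, RAC1, the NOX2 partners and all remaining NOX and DUOX isoforms. I will confirm changes by blot and keep anything detectable on my shortlist.

Then I will try about 2.5 µM diphenyleneiodonium on the knockout, reading H₂O₂ at 24 hours and markers at 48. It hits other flavoproteins, so I need a viability check and genetic confirmation.

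That confirmation will be siRNA against the candidate, probably NOX1, in the knockout pool. I need peroxide and marker induction both to drop. A stable double knockout might never grow out, so transient silencing comes first. Finally, I will compare single and paired knockdowns in parental LX-2 and a second line to exclude an editing adaptation.

Other groups' findings are mixed, so my own cells must settle this. If p22phox is up, I cannot call it causal without lowering it to control levels. I will write "redundant" only if everything agrees. For now, my paragraph says that losing NOX4 was insufficient to block activation.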